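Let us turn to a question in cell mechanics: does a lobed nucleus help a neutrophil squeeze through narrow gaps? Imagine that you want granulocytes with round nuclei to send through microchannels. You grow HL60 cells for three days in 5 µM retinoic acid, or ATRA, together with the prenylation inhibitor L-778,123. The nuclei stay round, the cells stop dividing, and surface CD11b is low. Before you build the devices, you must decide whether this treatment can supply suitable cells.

Normally you would qualify the cells by CD11b staining and morphology, and here that would make you discard a useful model. Continuous L-778,123 suppresses both in cells that are still differentiating. The surface defect probably arises because vesicle traffic needs prenylated proteins. A respiratory burst assay will mislead you too, since the drug impairs it, and growth arrest proves nothing, since the drug alone causes it.

So ask the messenger RNA. Grow four cultures: untreated, drug alone, ATRA with vehicle, and ATRA with drug. Duplicate the last two, and at 24 hours wash both agents out of the duplicates. At 5 µM, that pulse of ATRA is enough. If you use less and the washed vehicle culture fails to differentiate, return ATRA to both.

On Day 3, run RT-qPCR for ITGAM, ITGB2 and JAML, ideally with genes that ATRA represses or leaves alone. Check that your reference holds steady, because ribosomal expression and RNA per cell decline. Subtract the reference Ct from the target Ct, then subtract the same difference for untreated cells. That gives ΔΔCt, and your fold change is 2^(−ΔΔCt).

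If the panel follows the ATRA control, far above untreated and drug-only cells, the program is running. There is no validated cutoff, so weigh partial responses against independent repeats. You may call a block only when living cells also fail to induce these genes.

Now measure surface markers and burst in the continuous and washed cultures, and score nuclei separately. After washout, expect markers and burst to develop while nuclei remain unlobulated. Those are your candidates for the microchannels. You need both tests, because RNA cannot prove function, and recovery alone could reflect a reversible block.

Remember that this rests on one inhibitor in one cell line, so verify your own cells before interpreting their migration.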